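## Cryosections undercount ventricular surface macrophages

In the embryonic day 13.5 (E13.5) mouse pallium, immunostained, slide-mounted cryosections show markedly fewer macrophages on the ventricular surface than two-photon imaging of living embryos does. In life, almost all intraventricular macrophages lie on that surface. In cryosections, some lie in the lumen or down on the glass. Routine sections from briefly fixed brains seem a safe choice, but they give low counts and misleading positions.

Staining bare, unfrozen tissue free-floating does not solve this. Some regions keep their living density, while others are almost empty. The likely explanation is that handling dislodges cells from the exposed surface.

## Stain thick slices inside agarose

This protocol keeps density and position close to those in living embryos. It needs a vibratome and confocal imaging of thick samples.

1. Fix whole embryos in 4% paraformaldehyde overnight at 4°C.
2. Embed the hemisphere in 1% agarose and cut 500 µm vibratome slices.
3. Lay each slice, still in its agarose, on a coverslip with 1 mm corner pillars. Re-embed it by gently adding more 1% agarose and a second coverslip.
4. Once the gel sets, remove the coverslips and immunostain the slice in its gel.

For GFP reporter embryos, a workable stain is anti-CD206 (1:300), anti-GFP (1:1000) and anti-ZO-1 (1:500) overnight at 4°C, followed by secondary antibodies at 1:1000. Uniform labelling through the depth is unproven, so check it where you count.

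Follow the whole protocol by default. How much re-embedding itself contributes is unproven, since whole-embryo fixation and vibratome cutting could explain much of the gain.

## Other ages, regions and markers

The close match to living tissue holds for the E13.5 pallium in at least one macrophage reporter line. Embedded slices also show abundant surface macrophages at E12.5. Agreement with living density is unproven at that or other ages, in deeper regions, or with Iba1-based counting. There, try this protocol first, and compare with live imaging where possible. Image an uninjected hemisphere, because macrophages occasionally clump in the lumen of an injected ventricle.

## Count before and after staining

Once the second gel has set, count surface macrophages by native fluorescence in a few reporter slices, then recount the same fields after staining. This cannot reveal uniform loss before the first count, which needs a live comparison. If coverage is patchy beforehand or counts fall, revisit dissection, fixation, cutting and the gel before trusting any numbers. If coverage is even and counts hold, use these slices instead of cryosections to measure surface density and position.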